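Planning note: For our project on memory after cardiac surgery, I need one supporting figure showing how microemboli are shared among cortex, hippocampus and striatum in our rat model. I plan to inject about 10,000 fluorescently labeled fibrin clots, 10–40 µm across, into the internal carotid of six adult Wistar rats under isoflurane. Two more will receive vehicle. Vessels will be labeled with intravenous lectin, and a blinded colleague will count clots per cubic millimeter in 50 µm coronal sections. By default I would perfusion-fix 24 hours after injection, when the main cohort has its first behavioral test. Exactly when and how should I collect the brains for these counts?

The figure is meant to show where emboli are delivered, whereas a count records those delivered minus those already cleared. The collection time therefore depends on how long the clots stay put.

Sampling is the first concern. If even half of the 10,000 clots lodge in a hemisphere of roughly 700 mm³, the density is about seven per cubic millimeter, giving a few hundred in the hippocampus. Systematically spaced sections from six rats can support that comparison. Vehicle animals cover autofluorescence, and blinding covers observer bias.

Persistence is harder to dismiss. Unlike plastic microspheres, fibrin is a substrate for plasmin, and clots of 10–40 µm expose a large surface to endothelium that releases tissue plasminogen activator. They can shrink, fragment and wash onward within hours. The fraction remaining at 24 hours depends on the preparation, but a large loss is plausible. Clearance also need not be equal across regions, since flow, vessel caliber and collateral supply differ. A region that received many clots and cleared them quickly would appear spared, and neither the vehicle group nor careful counting would reveal the error. Matching the behavioral test offers little in return, because an embolus can injure tissue and disappear before testing.

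Early collection avoids most of this loss, since lodging occurs essentially on the first pass. However, pressure perfusion could displace freshly lodged clots, and lectin given after embolization may miss blocked vessels. Both problems can be avoided through the order and method of collection.

The 24-hour default carries a substantial risk of mapping clot survival instead of delivery. Give the lectin about five minutes before the clots, then decapitate all eight rats under continued isoflurane at a fixed five minutes after the clot or vehicle injection ends. Without perfusing, cut the brains into 3–4 mm coronal slabs, immerse them in cold 4% paraformaldehyde for 24–48 hours, cryoprotect and section. The figure should be labeled as the initial distribution.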